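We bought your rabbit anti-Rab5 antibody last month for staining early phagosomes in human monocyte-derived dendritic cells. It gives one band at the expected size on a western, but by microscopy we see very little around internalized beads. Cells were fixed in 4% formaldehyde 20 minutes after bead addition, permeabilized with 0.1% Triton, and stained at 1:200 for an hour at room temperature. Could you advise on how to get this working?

The likeliest problem is timing, as Rab5 is on phagosomes only briefly and has largely left by 20 minutes.

1. Spin beads onto chilled cells, wash, warm to 37°C, and fix at 2, 5, 10 and 20 minutes.
2. Triton can extract Rab5, so after 15 minutes of fixation, try 0.05% saponin, keeping it in all antibody and wash buffers.
3. Block with BSA and human IgG, then test 1:50 to 1:200 overnight at 4°C, alongside a secondary-only control.

Co-stain with mouse anti-EEA1 to distinguish the causes. Rab5-positive endosomes with bare beads point to timing, whereas EEA1 rings without any Rab5 puncta point to staining. A clean western does not guarantee recognition in fixed cells, so if puncta never appear, use EEA1 as your marker and send us your images and lot number.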